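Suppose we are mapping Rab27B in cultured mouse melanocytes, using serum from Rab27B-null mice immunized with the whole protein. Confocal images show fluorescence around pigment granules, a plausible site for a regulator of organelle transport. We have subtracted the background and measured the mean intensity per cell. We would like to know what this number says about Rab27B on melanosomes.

Fluorescence arises wherever antibodies bind, and the detector adds all contributions together. The serum may bind the melanosomal paralog Rab27A too, since expressing that protein does not guarantee that the immunized mice stayed tolerant to it.

Let T and P be the amounts of Rab27B and Rab27A, k the signal per unit of Rab27B, and r the relative reactivity toward Rab27A. Assuming linear binding, intensity is kT + krP, so:

Target share = T/(T + rP).

Reading intensity as Rab27B assumes that T greatly exceeds rP. Yet when T equals rP, half the signal is paralog. As T approaches zero, any positive r makes it all paralog, while the granules still look convincing.

The procedure follows from these terms:

1. Estimate T and P in these very melanocytes, using blots with validated antibodies, purified standards and Rab27B-rich tissue.
2. Estimate r by probing equal amounts of both purified proteins with the serum.
3. Because fixation may change r, stain wild-type, Rab27B-null and Rab27A-null melanocytes identically. Credit Rab27B only with signal that vanishes when it is removed.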